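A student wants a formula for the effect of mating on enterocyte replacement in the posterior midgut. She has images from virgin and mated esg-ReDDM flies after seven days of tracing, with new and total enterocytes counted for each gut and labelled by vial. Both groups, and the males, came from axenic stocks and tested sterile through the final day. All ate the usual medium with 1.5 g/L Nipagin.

New enterocytes accumulate as stem cells divide and their daughters differentiate. While replacement is far from complete, the new fraction is approximately the renewal rate multiplied by the tracing time, t.

Let b be the resting rate and m the increase due to mating. Virgins then give V = bt, and mated females give M = (b + m)t. Dividing yields M/V = 1 + m/b.

This reasoning fails when virgin food grows microbial slime, probably for lack of larvae to churn it. Microbial stress adds a rate s to the controls, making the ratio (b + m)/(b + s). The effect disappears if s equals m, which is why slimy cultures need cleaner food for both groups.

Here the cultures were axenic throughout, so s is zero and the medium needs no change. She should calculate new/total enterocytes per gut, average within vials, and average those values within groups to obtain M and V. Resampling whole vials within each group gives a confidence interval for M/V, which she can read directly as the mating effect in axenic flies.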